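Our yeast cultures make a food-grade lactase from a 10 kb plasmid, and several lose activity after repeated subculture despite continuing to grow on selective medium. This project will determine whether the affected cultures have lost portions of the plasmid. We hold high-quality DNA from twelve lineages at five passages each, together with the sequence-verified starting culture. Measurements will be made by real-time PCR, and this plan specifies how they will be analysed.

The conventional analysis divides the copies of one short lactase target by those of the selection marker. That ratio stays normal whenever a deletion misses the target, so plasmids lacking the promoter or the far end of the gene would be scored as whole.

We will instead span everything outside the marker with overlapping, plasmid-specific probe assays of 1–2 kb. A marker amplicon of equivalent length will serve as the denominator. Every assay will run individually, with sufficient extension time and a calibration curve confirming its efficiency.

Each sample's score will be its lowest tile-to-marker ratio. We will not average tiles, as undamaged regions would dilute the loss. A score of 0.9 or less will provisionally indicate disruption. That threshold is untested for this plasmid, so we will score repeated preparations of the starting culture and move it below their range if necessary.

Selected positives will be sequenced to confirm that the deletions coincide with the reduced tiles. Other samples will be reported as "no disruption detected," since rare variants and deletions that leave primer and probe sites intact can remain hidden.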